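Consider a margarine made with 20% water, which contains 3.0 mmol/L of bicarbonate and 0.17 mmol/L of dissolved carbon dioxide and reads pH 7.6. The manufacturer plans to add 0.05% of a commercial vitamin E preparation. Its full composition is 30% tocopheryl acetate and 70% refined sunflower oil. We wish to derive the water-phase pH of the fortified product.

Each milliequivalent of added acid converts one millimole of bicarbonate to carbon dioxide. Adding a meq/L therefore gives pH = 6.35 + log[(3.0 − a)/(0.17 + a)] while bicarbonate remains.

The term a covers the whole preparation. With water-soluble tea extracts, which may contain stabilising acid, counting only the active compound can badly underestimate it. Here the remainder is neutral oil, so reasoning from the active compound is sound. Tocopheryl acetate has no acidic group and stays in the fat. Hence a = 0, and the pH remains 7.6.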